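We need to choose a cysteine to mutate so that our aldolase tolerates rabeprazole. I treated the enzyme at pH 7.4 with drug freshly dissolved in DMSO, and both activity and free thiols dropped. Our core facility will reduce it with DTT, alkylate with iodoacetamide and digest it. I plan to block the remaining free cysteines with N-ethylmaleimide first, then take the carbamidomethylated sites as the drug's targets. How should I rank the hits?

Your rabeprazole never passed through acid, and that puts the labeling scheme at risk. The scheme needs DTT to release the drug, as it would from the disulfide formed after acid activation. At neutral pH these drugs can instead form reduction-resistant adducts, probably thioethers at benzimidazole C2. Those cysteines would never accept iodoacetamide, so your real targets could be missing from the hits.

Before submitting samples, measure activity and thiols before and after 15 minutes with 5 mM DTT. Spin, desalt and remeasure protein ahead of each Ellman's assay in SDS. Activity that merely stops falling shows only that free drug was quenched. If thiols stay low, repeat the reduction in denaturant to test for a buried disulfide.

If thiols return, your scheme can work. Otherwise, map the adducts directly by tandem mass spectrometry of reduced protein. Calculate shifts for both benzimidazole-only and two-ring adducts, and allow unexpected masses, because the structure is poorly established. Then mutate the modified cysteines individually and retest inhibition, since some may have no bearing on activity.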